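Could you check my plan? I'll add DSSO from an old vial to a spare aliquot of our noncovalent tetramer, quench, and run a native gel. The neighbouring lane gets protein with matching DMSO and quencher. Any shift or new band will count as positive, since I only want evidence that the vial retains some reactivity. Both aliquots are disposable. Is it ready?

People usually worry that DMSO itself changes the pattern, but your matched lane covers that.

More subtly, a separation can break fragile contacts and so understate assembly. DSSO-treated complexes can split on native gels despite being intact in solution, possibly because modification weakens an interface. Anyone judging a batch's integrity needs size-exclusion chromatography before discarding it.

That only misleads when the question is whether the complex is whole. Yours is whether the reagent did anything. Splitting confined to the treated lane answers yes, whether it happens in the tube or in the gel.

Go ahead as written. Run the lanes together and score a DSSO-dependent change, including subcomplex bands, as evidence of reactivity. You don't need a column.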